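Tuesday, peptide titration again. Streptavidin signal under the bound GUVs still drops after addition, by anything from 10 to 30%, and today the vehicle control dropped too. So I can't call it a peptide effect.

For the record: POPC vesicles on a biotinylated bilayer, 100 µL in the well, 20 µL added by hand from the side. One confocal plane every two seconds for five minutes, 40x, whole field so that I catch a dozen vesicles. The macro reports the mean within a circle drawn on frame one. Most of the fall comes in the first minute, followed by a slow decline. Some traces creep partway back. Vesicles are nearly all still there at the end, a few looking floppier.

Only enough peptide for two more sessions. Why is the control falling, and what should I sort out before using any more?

My best bet is that the addition itself changes the contacts, and the fixed circle reports that as lost streptavidin. Floppier vesicles point to osmotic deflation. The 20 µL is a sixth of the final volume, so a vehicle 300 mOsm above the bath gives a 50 mOsm step.

First I should watch the existing movies with the circles overlaid, and plot bare bilayer alongside them to separate these causes:

- Dark pockets or changing outlines with a steady bilayer would suggest an osmotic response. Trapped water can push intact bonds aside and spread the contact beyond my circle, lowering the mean with no streptavidin lost. Pockets draining could explain the partial recovery. I'd match the vehicle to the bath within about 5 mOsm, and match any DMSO separately because it crosses membranes.
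- Contacts slipping out of their circles would mean pipetting is pushing the vesicles. That needs gentler addition and tracking.
- Bilayer and contacts dimming abruptly together would suggest a focus shift. I'd use focus lock and avoid touching the well. Refocusing should restore the signal.
- A slow decline everywhere would fit bleaching, especially if an unimaged field stays brighter. Lower power and a frame every five seconds should help.

The macro needs to segment each contact in every frame and report area, mean and total intensity, corrected for background and bleaching. A lower mean with a steady total suggests redistribution. Reanalysis may rescue the runs I already have.

Next comes a session without peptide, comparing no addition, bath solution, current vehicle and matched vehicle, in three wells each. I'll record a minute of baseline, finish with a short z-stack and keep the wells covered against evaporation. A drop with bath solution implicates handling, while a drop only with current vehicle implicates composition. If handling remains a problem, I'll try 5 µL additions or slow perfusion.

The peptide stays frozen until matched vehicle holds within about 5%. Then I'll run three doses in fresh wells with interleaved controls, counting each well as one replicate.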